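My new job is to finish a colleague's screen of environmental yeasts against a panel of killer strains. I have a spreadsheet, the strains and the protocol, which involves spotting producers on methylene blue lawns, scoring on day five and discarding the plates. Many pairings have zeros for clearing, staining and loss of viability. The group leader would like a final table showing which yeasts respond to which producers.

All three zeros describe inhibition or death, and they all date from day five. Their agreement tells me nothing about living cells changing shape. A raised white halo full of elongated cells could have developed after those plates went in the bin. For now, I will relabel these rows "no killing detected; morphology not assessed."

To finish the table, I need fresh plates with a toxin-free partner for each producer. I can use verified cured derivatives where a satellite encodes the toxin, but chromosomal producers will need another matched control. Without one, I could mistake elongation from nitrogen shortage for a toxin effect.

How long should I wait? The evidence is slim, so a pair known to form halos would be my best clock. Otherwise I will provisionally look every second day through day fourteen.

Then I will work out elongated-to-normal ratios beside the producer, beside its control and far away, including on lawns without rings. Shape gets its own column. A pairing earns "no response detected" only if the controls work and every column is still negative.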